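Dear colleague,

What happens to a substance after your sample lets go of it? In mildly acidic buffer, tagged protein steadily slips off a nickel biosensor standing in a tube. Move the sensor into a drop of a few microlitres and the net loss almost stops, probably because the protein stays close enough to bind again.

Or consider roots that pump out extra acid. On lightly buffered agar the acid collects and shortens their root hairs, inviting the false verdict that pumping itself prevents elongation. Stronger buffer reverses the result. With both sensor and root, what was released seems to act back on its source. That brings me to your proposal.

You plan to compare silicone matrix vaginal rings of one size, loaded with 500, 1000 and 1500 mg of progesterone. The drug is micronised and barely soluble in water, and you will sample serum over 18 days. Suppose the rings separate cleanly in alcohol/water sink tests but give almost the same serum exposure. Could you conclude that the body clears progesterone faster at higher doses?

Your rings also pass from plenty of liquid to very little, where escaped material stays near enough to oppose further escape. The sink vessel corresponds to the tube, and the vagina, with under a millilitre of fluid, to the drop. Using sink release as the dose would inflate the input from the heavier rings, and you would blame metabolism for losing drug that never left the silicone.

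Past a certain loading, these rings release hardly any more in the body. The likely reason is saturation of the fluid despite continual absorption, rather than the rebinding proposed for the sensor. Look for overlapping curves in aqueous medium as an early warning. Then collect the worn rings and subtract residual drug from starting content. For each loading separately, slow the fitted sink rates until they reproduce the mean loss, and use that input in your pharmacokinetic model. If all three lose the same mass, equal exposure needs no change in clearance.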